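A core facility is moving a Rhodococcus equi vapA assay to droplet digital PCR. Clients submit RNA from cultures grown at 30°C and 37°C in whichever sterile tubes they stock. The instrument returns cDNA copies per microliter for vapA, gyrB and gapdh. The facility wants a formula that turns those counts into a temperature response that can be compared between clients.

Each count reflects transcript abundance multiplied by sample input and recovery. Shared factors cancel in the normalized level N = vapA / √(gyrB × gapdh), which suggests reporting R = N(37°C) / N(30°C).

However, abundance also depends on the growth vessel. Let b be the level in glass at 30°C, and let Fb be the induced level at 37°C. If a client's tube multiplies the cool baseline by v, then R = Fb / (vb) = F/v.

Some plastics make v several tens, turning a response of a few hundredfold into a fewfold one. Digital counting cannot remove v, because the extra transcripts are real. Nor can a fixed correction, because v varies even among lots of one product.

The facility should therefore require glass for starters and cultures at both temperatures, making v equal to one by definition. Clients who need plastic should estimate v = N(plastic) / N(glass) at 30°C from several tubes per lot, with equal fill and shaking. A lot qualifies only if it matches glass within replicate scatter. The effect's size rests on limited evidence, so this local measurement should decide.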